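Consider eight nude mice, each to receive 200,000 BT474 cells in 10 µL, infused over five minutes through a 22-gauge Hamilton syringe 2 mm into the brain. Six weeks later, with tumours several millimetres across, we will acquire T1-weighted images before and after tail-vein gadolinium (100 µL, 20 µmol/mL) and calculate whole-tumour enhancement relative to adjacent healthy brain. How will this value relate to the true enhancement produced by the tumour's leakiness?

Let's start with what brightens the image. Gadolinium shortens T1 wherever it reaches, and in normal brain it stays within a small blood volume. In a leaky tumour it also enters the extracellular space, so comparing the change there with healthy brain should mostly show us leakage.

Could we have made that leak with the needle? A 22-gauge needle is about 0.7 mm wide, which is a substantial wound for a mouse, and it will certainly open the barrier at first. But the barrier around a stab wound largely reseals within days to a couple of weeks, and we are imaging at six. We can also compare volumes. A track 2 mm long occupies roughly 0.8 cubic millimetres, while a tumour 3–4 mm across occupies roughly 14–34. Even if the whole track lay within the tumour, it would make up only about 2–6% of it. To dominate our average, that old scar would have to enhance far more strongly than the tumour around it, which is very unlikely.

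What about our reference? If we draw it right against the margin, gadolinium diffusing outward could brighten it and make us underestimate tumour enhancement. That effect should be confined to a narrow rim at early imaging times, so normal-looking tissue a little clear of the edge will serve, and the opposite hemisphere gives us an easy check. Our dose is 2 µmol, or roughly 0.08 mmol/kg in a 25 g mouse, which is an ordinary dose for T1 enhancement.

So we expect the value to be a fair measure of the enhancement produced by the tumour's own leakiness, with negligible inflation from the injection wound. We should keep the delay after gadolinium the same for every mouse and read the result as an average over a possibly patchy tumour, rather than as an absolute permeability constant.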